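Would you notice if your instrument skipped the most abundant thing in the tube? Version one of the nCounter human microRNA panel can do that with miR-124 in induced neurons. The reason is unknown, and rechecking only the top hits would never expose it.

Or take 10x Flex, which measures a gene's RNA in single cells by pooling counts from several probes. One probe may supply nearly everything, perhaps because the others reach their targets poorly. Genes with fewer effective probes read low, and the total gives no warning.

In both, a failure to detect passes for a shortage.

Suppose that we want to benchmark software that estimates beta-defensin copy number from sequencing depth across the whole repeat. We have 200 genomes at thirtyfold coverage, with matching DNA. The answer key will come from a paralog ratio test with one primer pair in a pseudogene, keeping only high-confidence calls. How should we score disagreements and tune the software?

Notice that the answer key depends on recognising one short stretch of sequence. Any such measurement can overlook members consistently, and consistency is just what a confidence filter rewards. Our primers stand where those probes stood, and the overlooked member is a copy with a variant at a primer site. Here we do know the cause: the mismatch can abolish amplification, and pseudogenes are prone to it.

The key then says three, very cleanly, while the software correctly says four. We would penalise it, then tune it to undercount. And we can't inspect each copy's contribution as we can each Flex probe's, so we need new measurements.

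Treat that entry as “3 detected, 4 not excluded”. Build the key from about three ratio tests with separate primer sites and references, across all 200 samples. Tabulate signed differences, investigate those consistently one lower in one assay, and score the software only against confirmed counts.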